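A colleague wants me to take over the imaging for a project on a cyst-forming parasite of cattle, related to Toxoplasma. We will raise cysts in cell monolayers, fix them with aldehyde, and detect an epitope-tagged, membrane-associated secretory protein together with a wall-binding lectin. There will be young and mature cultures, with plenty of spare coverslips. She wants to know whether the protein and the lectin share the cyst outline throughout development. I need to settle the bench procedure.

Ordinarily I would put detergent in every solution and treat all ages alike, but that can manufacture a developmental change. In paraformaldehyde-fixed Toxoplasma cysts in culture, continuous 0.01% saponin spares peripheral GRA5 in young cysts yet erases it in more than half by day 10. Triton erases it in nearly all mature ones. The protein is most plausibly being washed out, with poorer antibody binding the less likely alternative. With a different parasite and protein, I should anticipate the problem and test for it.

First, I will fix young and mature cultures, starting with days 3 and 10, in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.

Second, I will split each age three ways. The key set gets 0.01% saponin for 10 minutes and never sees detergent again, including in the washes. That is what preserves GRA5. The other sets get either 0.01% saponin or 0.2% Triton X-100 in 3% fetal bovine serum for 30 minutes at room temperature, and stay in that solution during staining.

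Third, I will label the tag and wall with the same serum concentration in all sets, hold the microscope settings constant, and score outlines with the labels hidden.

Fourth, I will check the lectin separately. Brief saponin leaves Toxoplasma walls unstained by Dolichos lectin at days 1 to 3, so our young walls may need the stronger treatments too. One option for finding unstained cysts is transmitted light, backed by a bradyzoite reporter if we can get one. I will also inspect interiors in the stronger sets, since the short exposure might not reach a matrix pool.

An outline lost only under sustained detergent is an artifact. If it fades with age even after brief treatment, I will test for movement with a fluorescent tag and no detergent. Unless continuous saponin holds the signal at both ages, I will judge the protein's outline from the 10-minute set and use its companions for the wall and interior.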